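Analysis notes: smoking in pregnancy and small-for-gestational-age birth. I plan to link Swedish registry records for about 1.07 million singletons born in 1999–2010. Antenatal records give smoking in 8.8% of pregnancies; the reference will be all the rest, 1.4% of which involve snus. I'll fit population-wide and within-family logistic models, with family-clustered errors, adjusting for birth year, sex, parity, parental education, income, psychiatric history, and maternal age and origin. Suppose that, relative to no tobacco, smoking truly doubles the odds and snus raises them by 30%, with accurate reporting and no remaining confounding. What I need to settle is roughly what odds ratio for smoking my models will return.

I'll follow the pregnancies from the antenatal record into the odds ratio. Of 1.07 million, about 94,000 are recorded as smoking and 976,000 enter the reference. With accurate reporting, no smokers slip into the wrong group. What does get carried along is snus, in about 13,700 reference pregnancies, so my baseline sits slightly above that for no tobacco.

How far above? Since small-for-gestational-age birth is fairly uncommon, I can approximate the reference odds as 0.986 + 0.014 × 1.3, or 1.004 times the tobacco-free odds. The smoking odds ratio becomes 2/1.004, about 1.99. To pull it down even to 1.8, snus would have to account for roughly 37% of the reference.

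Next the records enter the within-family comparison, which leaves behind, for this coefficient, mothers with one child and those whose smoking never changes. My reference is now the non-smoking pregnancies of women who smoked in another. Where did their smoking go? Some will have switched to snus, so its share could be well above 1.4%. If I take a rough 5–10%, I get 1.94–1.97, and even 20% gives about 1.89. That enrichment is plausible, but snus's effect is too modest for it to alter the picture.

Finally, the model turns those comparisons into a coefficient. Conditioning on family can move an odds ratio somewhat further from one even without confounding, because families differ in baseline risk. With an uncommon outcome, I expect that shift to be modest. Clustering the errors changes the interval and leaves the estimate alone.

I therefore expect an odds ratio of about 2 from both models: roughly 1.99 population-wide and around 1.9–2.0 within families, with a wider interval. Leaving snus users in the reference makes no material difference.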